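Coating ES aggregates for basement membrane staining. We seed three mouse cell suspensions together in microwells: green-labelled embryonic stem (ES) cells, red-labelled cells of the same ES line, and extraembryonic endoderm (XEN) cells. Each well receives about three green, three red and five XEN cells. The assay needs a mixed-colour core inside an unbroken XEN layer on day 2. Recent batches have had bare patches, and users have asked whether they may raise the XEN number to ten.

Yes, raise it. Extra XEN causes trouble when trophoblast stem (TS) cells also need to attach to ES. XEN binds ES more strongly than TS does, so it can enclose the cluster early and shut TS out. Here both labelled populations are the same ES line, and there is no TS. Complete enclosure is the goal.

1. Keep three ES cells of each colour per well, so that the surface to be covered stays comparable.
2. Seed wells with ten XEN cells, alongside a few with five, to show whether the increase helps. Multiply each number by the microwell count to get the total cells needed.
3. Mix well before seeding, because uneven loading leaves some cores short of XEN.
4. Stain on day 2 and inspect confocal stacks, since a single plane can miss gaps.
5. Adopt ten if it gives a continuous single layer. Increase it further if gaps remain.

Reports on XEN dose differ between labs and may not apply to every line, so confirm coverage with your own cells.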